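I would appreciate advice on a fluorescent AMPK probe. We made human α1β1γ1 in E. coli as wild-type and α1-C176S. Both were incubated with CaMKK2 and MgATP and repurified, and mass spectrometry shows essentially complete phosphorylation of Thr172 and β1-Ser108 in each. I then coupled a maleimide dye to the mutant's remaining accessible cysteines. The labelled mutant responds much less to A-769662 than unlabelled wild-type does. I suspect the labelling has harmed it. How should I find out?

Run a mock-labelled C176S control, since that separates the effect of the dye from the effect of the mutation. Split one mutant aliquot, give half the dye and half the solvent alone, and take both through the same incubation, quench and desalting. Measure protein concentration, correcting for dye absorbance, and titrate A-769662 against both halves, unhandled mutant and wild-type. Compare basal rates as well as fold activation.

With untreated bacterial protein, a weak drug response would be poor evidence of damage. C176S lacks the Ser108 autophosphorylation that wild-type gains during expression, and that phosphate stabilises the drug pocket. Your proteins were both fully phosphorylated before labelling, however, so this explanation does not apply and your suspicion is reasonable.

If only the dyed sample responds poorly, reduce the dye excess or reaction time and map the modified cysteines. If the mock sample also suffers, examine the solvent and handling, and check for aggregation. If even the unhandled mutant falls short across fresh preparations, treat that as an effect of the substitution.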